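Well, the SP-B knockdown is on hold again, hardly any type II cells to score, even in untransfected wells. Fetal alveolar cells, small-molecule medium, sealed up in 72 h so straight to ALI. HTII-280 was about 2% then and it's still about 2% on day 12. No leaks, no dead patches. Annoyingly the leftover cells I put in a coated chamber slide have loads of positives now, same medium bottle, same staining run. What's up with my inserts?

You're probably lifting them too early. A seal at 72 h tells you the barrier is ready, but in these fetal cultures type II cells mostly accumulate after confluence, and do so better under medium. Yours stalled at 2% from the day you lifted, while the same cells did well submerged on the slide, which also largely clears the medium and antibody.

Keep the next inserts submerged, feeding both sides every two days, for about 10 to 14 days. Timing may vary by lot, so stain spares for HTII-280 and lift or transfect once counts level off. Then allow 7 to 14 days at air if you need more mature surfactant production. It's also worth putting medium back on top of any live inserts for a week, though rescue is less certain than starting afresh.

The other candidates are surface and density. The slide may have a better coating, and leftovers are often seeded more sparsely, leaving room to expand. To separate these, compare inserts lifted on day 3 with submerged ones at your usual and half density, plus a submerged set with the slide's coating, and stain on day 12. If all the submerged sets recover, it was the lift. Otherwise, adopt whichever density or coating works. Image above the monolayer too, since type II cells can sit in raised clusters.

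If the knockdown doesn't need air, just run it submerged, or in chamber slides if the inserts stay poor. Score around day 14, as numbers tend to fall by day 21. Confirm that your controls make detectable SP-B first, but identify type II cells by HTII-280, because nearly all of these immature cells can stain for SP-B and proSP-C.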